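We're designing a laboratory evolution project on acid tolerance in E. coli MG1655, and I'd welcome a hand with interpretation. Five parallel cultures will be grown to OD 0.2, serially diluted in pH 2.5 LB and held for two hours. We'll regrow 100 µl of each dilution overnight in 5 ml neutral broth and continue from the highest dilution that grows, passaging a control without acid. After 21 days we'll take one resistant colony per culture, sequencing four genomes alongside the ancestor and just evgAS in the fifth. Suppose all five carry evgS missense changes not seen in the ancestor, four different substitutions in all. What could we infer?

Repeated regrowth from very few survivors can fix mutations by chance, so drift is the first alternative to size up. Roughly 30 generations per cycle gives about 600 in 21 days. At around 0.001 mutations per genome per generation, each lineage should collect about one unselected mutation. Because evgS occupies 3.6 kb of a 4.6 Mb genome, the chance of a hit is roughly one in a thousand per line. Even a hundredfold mutator would not readily explain five hits, and the sequenced genomes would expose one.

Shared ancestry or cross-contamination could explain the repeated substitution, but four different substitutions still require at least four mutational origins.

Adaptation to broth or passaging is also possible, but fits poorly. Exponential-phase cells die by orders of magnitude at pH 2.5, so protection can confer an enormous advantage per cycle, and EvgS activates known acid resistance genes through EvgA, YdeO and GadE. Sequencing evgS in the passaged control would check this cheaply.

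The result would be strong evidence of parallel selection on evgS, making it a major, readily accessible route to acid tolerance under this regime. Finding only missense changes suggests altered function, most likely constitutive signalling that protects cells before the acid arrives. It would not establish that each substitution explains all the resistance, or that every cell in each population carries it, and the fifth clone's other mutations remain unknown. Reconstructing the alleles in the ancestor, reverting them in the evolved clones, and measuring survival and ydeP expression at neutral pH would establish their contribution and mechanism.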